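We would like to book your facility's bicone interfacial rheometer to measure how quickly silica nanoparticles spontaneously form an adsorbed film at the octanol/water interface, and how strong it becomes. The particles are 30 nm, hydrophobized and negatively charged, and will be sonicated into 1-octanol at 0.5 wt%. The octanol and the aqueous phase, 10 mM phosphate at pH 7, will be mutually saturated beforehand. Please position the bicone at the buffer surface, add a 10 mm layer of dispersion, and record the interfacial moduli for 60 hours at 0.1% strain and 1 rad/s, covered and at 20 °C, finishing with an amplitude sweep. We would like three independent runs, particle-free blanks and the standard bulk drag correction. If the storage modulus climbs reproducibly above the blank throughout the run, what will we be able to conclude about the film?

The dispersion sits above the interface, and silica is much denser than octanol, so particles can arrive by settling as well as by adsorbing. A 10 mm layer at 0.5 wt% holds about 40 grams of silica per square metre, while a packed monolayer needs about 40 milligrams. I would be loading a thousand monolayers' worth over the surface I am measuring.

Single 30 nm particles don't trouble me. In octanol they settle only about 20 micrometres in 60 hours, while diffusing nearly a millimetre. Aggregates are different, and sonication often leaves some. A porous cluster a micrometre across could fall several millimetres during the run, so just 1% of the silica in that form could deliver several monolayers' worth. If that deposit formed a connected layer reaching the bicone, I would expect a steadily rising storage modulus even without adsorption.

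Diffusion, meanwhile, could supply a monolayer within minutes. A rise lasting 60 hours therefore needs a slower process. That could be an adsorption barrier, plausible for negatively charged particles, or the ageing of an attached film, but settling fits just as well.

Could new aggregates also form during the run? Saturated octanol holds several percent water, which could alter the repulsion keeping these particles apart. Presaturation would expose them to it from the start, so even an initially clean dispersion might keep producing sediment. Meanwhile, oil/water interfaces are usually negatively charged and may repel your particles.

The blanks contain nothing that can settle, and the drag correction would assign a deposit's stiffness to the interface. A sediment could also reproduce well and yield in the sweep. A steady climb would therefore establish neither an adsorption rate nor a film strength, and there might be no adsorbed film at all.

Before booking, I would stand the dispersion in dry and saturated octanol for 60 hours, matching the cell's depth and material, and follow haze and supernatant concentration. I would also compare pendant drop tension with a particle-free blank for independent evidence of adsorption. If the wet dispersion settles and the tension is unchanged, I would read a rising modulus as probable sedimentation.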